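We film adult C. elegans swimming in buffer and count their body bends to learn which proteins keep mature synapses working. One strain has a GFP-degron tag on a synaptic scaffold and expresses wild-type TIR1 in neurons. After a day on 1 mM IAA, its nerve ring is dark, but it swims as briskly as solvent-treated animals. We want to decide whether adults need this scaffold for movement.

Define the measured effect as D = 1 − (treated bend rate ÷ matched control bend rate). D rises above zero when treatment pushes the scaffold below what the relevant neurons need. A value near zero can thus mean either a dispensable protein or an inadequate treatment.

Fluorescence would settle this if darkness predicted phenotype. However, IAA and K-NAA can clear visible GFP similarly yet affect animals differently, with no consistent winner. Dose can matter too. Each auxin therefore has its own D, and one cannot be inferred from the other.

Measure both. Compare age-matched adults on 4 mM IAA with adults on the same ethanol concentration, and compare those on 4 mM K-NAA with those on unsupplemented plates. Repeat all four treatments in the TIR1-only parent to reveal effects of the chemicals themselves, and check depletion beyond the nerve ring.

If either D is reproducibly positive while the parent is unaffected, the scaffold contributes to movement. Report no detected requirement only if both are near zero with depletion confirmed. The auxins are known to disagree for a few developmental targets, and this comparison will show whether that extends to your swimming assay.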